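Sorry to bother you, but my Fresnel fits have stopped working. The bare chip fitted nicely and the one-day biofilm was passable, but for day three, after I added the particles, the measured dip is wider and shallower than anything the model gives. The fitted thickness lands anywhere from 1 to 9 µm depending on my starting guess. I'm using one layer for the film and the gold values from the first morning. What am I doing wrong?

You're asking the fit for a thickness the dip doesn't contain. The plasmon senses only a few hundred nanometres above the gold, so once the film exceeds about 1 µm, all thicknesses give nearly the same resonance. The wide, shallow dip is a separate problem, most likely absorption or scattering that your model leaves out.

I'd refit in this order:

1. Stop fitting thickness. Treat the biofilm as semi-infinite and fit the region around the dip, starting with a refractive index near 1.35.

2. Give the film a complex index. Cells scatter and particles may also absorb, both of which broaden the dip and can make it shallower. Start the imaginary part at 0.001 and allow roughly 0 to 0.05, keeping the gold fixed. Check your software's sign convention so that you're adding loss. If one layer isn't enough, give the bottom 300 to 400 nm its own complex index.

3. If the dip is still too wide or has a shoulder, allow for patchiness. The beam averages over colonies and nearly bare areas, which resonate at different angles. Calculate a curve for each and fit their area-weighted average.

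4. If the mismatch remains, suspect the chip, since three days in medium can alter the gold or its adhesion layer. Compare a sterile channel, or the gently cleaned chip, with your first scan in the same liquid. If it has changed, refit the gold from that scan and fix those values. Letting gold and film float together lets one hide errors in the other.

The quickest way to separate these is to fit the last scan before you added particles. If it is already broad, growth or chip ageing is contributing. If broadening starts at dosing, the particles are the likely cause. You can trust the revised fit when different starting guesses converge and the residuals show little structure around the dip.

For thickness, use confocal microscopy or OCT. Waveguide modes near the critical angle can constrain it, but may be faint and vanish during exposure. If no simple model fits, dip angle, width and depth over time are still perfectly reportable. A sustained rise in minimum reflectivity after dosing can reveal particles reaching the base earlier than the angle does, though restructuring can also raise it, so confirm by confocal.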